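A parasitologist might reasonably assume that DNA from an automated extraction kit is ready for PCR. With cat faeces it often is not, because inhibitors come along and conceal infections. A solvent wash before extraction reduces them, but known DNA must still be added to each extract to show that a negative is believable.

Sequencing libraries offer a second example. The enzyme mix USER II opens free hairpin adapters efficiently, but cuts little product when added straight to a completed ligation. An unidentified carryover is probably responsible, and column purification largely restores cleavage. Both cases show that performance in a clean liquid says little about performance among a sample's other contents.

Worked case.

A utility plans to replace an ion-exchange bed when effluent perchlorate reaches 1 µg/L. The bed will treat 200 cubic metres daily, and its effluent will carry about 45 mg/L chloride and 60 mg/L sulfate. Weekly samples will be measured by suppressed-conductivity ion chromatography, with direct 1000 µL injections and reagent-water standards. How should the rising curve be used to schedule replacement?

The standards resemble the free adapter, and the effluent resembles the crude mixture. The interference here is chromatographic: perchlorate emerges on the tail of a large anion peak and is under-measured. The curve would then cross the threshold late, and an exhausted bed would stay in service.

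At ordinary drinking-water anion levels, large injections can understate 1 µg/L by 30–50%. The proportion lost rises with volume and falls with concentration, so one factor cannot correct the whole curve. Published experience is mixed, and the utility should establish its own recovery first.

Spike similar perchlorate-free water at 1 and 5 µg/L, test several volumes, and seek 85–115% recovery with adequate sensitivity. Failing that, calibrate in that water. If recovery at the threshold is 60%, treat an uncorrected 0.6 µg/L as probable breakthrough, confirm it by mass spectrometry, and schedule replacement from the confirmed values.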